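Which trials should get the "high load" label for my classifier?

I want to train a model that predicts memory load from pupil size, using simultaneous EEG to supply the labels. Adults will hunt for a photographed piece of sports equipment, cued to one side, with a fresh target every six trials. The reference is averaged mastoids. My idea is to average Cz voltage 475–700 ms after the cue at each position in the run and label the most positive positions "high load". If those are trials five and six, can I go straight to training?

Build the labels from contralateral delay activity (CDA) and performance instead. In adults cued repeatedly with the same object photograph, your Cz measure starts negative and climbs while responses speed up, errors drop and CDA shrinks. Since CDA tracks visual working memory storage, your rule would teach the model to say "high load" on the trials with the least evidence of it.

Using a 200 ms pre-cue baseline, average presentations 1, 2, 3–4 and 5–6. Look at polarity at Fz, Cz and Pz and at the scalp maps. Keep separate means for 200–250 ms (N2, Cz), 350–450 ms (N400, which also changes with repetition) and 475–700 ms (Cz). Report the last as plain voltage, because a fading negativity and an added positivity can move it identically.

Then calculate contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. Give "high load" to the bin with the largest CDA and poorest performance, which you should expect to be presentation 1, and train against the small-CDA trials at the end of the run as "low load".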